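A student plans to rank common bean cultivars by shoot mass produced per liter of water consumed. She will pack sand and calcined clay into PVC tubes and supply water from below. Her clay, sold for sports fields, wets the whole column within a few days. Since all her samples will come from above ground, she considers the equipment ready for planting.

**What should she add before packing the tubes, and why?**

She should line each one with polyethylene, leaving the base open for wicking. Although liners seem useful only for sliding roots out, soybean grown this way without them can be stunted and shallow-rooted. Similar damage in beans could distort her ranking. Border tubes need liners too, because small borders provide less shade.

**Does thorough wetting show that her clay is suitable?**

No, it shows only that water moves. Certain calcined clay mixes wick well but produce necrotic leaves and often kill plants early. She should grow beans to maturity in her intended mix and change products if they do not stay healthy.

**Can she be sure that bare tubes would harm beans?**

She cannot, because the evidence covers a single soybean system. Chemicals from PVC and altered flow along the wall are both unproven explanations. To find out, she should grow replicated beans with and without liners and measure shoot mass and rooting depth. Until then, she should line everything.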